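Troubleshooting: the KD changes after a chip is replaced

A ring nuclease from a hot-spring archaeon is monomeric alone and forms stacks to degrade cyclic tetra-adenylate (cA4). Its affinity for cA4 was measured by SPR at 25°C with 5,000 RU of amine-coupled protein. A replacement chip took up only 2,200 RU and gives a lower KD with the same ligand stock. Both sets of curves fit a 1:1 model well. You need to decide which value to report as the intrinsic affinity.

**Likely cause.** Both values may be too high. Closely spaced protomers can assemble and cleave cA4, even well below their normal working temperature. The software reads product loss as dissociation, which can inflate a tight binder's KD tenfold or more. Do not count on stacking to tighten the measured binding.

**Remedy.** Reduce the loading until the KD stops falling.

1. Couple six twofold protein dilutions, from 1 µM to about 30 nM.
2. Confirm by HPLC that fully 2′-fluoro cA4 survives incubation with the enzyme.
3. Titrate both rings over every surface, and plot fitted KD against immobilised RU.
4. Look for a cA4 value that drops with loading while the analogue's holds steady, which indicates turnover.
5. Report the low-density cA4 plateau, after checking that the analogue agrees.

**If this fails.** When the signal disappears before a plateau, give the last reliable KD as an upper bound and use the analogue as a surrogate, noting that fluorination may alter binding. If the analogue also shifts with loading, investigate avidity or mass transport.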